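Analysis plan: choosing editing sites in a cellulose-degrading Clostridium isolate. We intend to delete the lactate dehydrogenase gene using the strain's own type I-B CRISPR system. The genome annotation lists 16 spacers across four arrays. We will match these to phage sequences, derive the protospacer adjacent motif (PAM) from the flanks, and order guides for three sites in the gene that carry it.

A hasty search could give us guides beside the wrong motif. In short arrays, annotation software can leave part of the repeat on every spacer. Those bases make real targets fail mismatch filters and, at the 5′ end, bury the PAM inside the apparent match.

We will therefore first stack the distinct, consistently oriented spacers of each repeat family by each end. Any run of nearly invariant terminal columns will go back to the repeat, up to where conservation collapses. One conserved base will not justify trimming. Searching and guide selection will use only the checked spacers.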